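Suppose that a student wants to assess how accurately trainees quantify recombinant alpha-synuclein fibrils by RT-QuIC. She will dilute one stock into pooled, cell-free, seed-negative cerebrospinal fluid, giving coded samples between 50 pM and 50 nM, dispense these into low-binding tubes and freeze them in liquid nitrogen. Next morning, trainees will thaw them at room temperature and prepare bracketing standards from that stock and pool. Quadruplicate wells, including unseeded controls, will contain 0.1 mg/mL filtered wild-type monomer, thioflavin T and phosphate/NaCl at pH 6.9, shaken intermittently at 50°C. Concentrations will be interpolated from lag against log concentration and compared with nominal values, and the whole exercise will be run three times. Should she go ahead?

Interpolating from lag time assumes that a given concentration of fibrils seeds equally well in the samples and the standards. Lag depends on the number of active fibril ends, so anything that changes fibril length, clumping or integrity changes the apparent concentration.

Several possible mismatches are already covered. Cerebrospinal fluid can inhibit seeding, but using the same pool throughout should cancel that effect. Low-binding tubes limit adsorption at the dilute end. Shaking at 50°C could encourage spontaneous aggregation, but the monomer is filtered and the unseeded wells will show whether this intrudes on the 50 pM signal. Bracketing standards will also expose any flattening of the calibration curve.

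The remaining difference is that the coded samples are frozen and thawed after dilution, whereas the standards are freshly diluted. Under what conditions does that difference shift the lag? Freezing might break fibrils and create more ends, but whether it matters in a given fluid cannot be worked out in advance. Experimental results with recombinant seeds indicate that the diluent is decisive. Dilutions in water can seed considerably faster after snap-freezing, particularly the weakest, and would read too high against fresh standards. Dilutions in cerebrospinal fluid show no obvious shift, even after repeated thawing.

That evidence is narrow and does not extend to patient seeds, slow freezing or long storage. Here, however, recombinant fibrils are frozen once in liquid nitrogen, in cerebrospinal fluid, and used the next morning. With stock and pool also matched, there is little reason to expect bias against the trainees. She should go ahead as planned.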